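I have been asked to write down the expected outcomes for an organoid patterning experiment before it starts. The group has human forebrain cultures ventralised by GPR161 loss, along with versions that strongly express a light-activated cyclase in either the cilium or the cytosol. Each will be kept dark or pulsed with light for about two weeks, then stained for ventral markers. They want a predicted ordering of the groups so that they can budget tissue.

It is tempting to put the lit cytosolic group beside the untreated mutant, because work in zebrafish and cultured cells suggests that only ciliary cAMP restrains Hedgehog. That would probably overestimate its ventral tissue. In these organoids, long-lasting cAMP elevation pushes fate dorsally from either location.

My prediction will therefore follow cyclase activity. The parent comes highest, with or without light. Dark cyclase lines come level with it or a little lower, provided we use bPAC(F198Y) and handle them under 660 nm light. Both illuminated cyclase lines come lowest, and I will budget no ventral material from either.

A useful early check is to give the parent continuous 500 nM forskolin. If that restores dorsal fate, we should plan on the cytosolic enzyme doing likewise.

I will leave the two lowest groups unranked and avoid predicting zero, since there is little evidence on their relative strength. Staining siblings for NKX2.1 and NKX2.2, with PAX6 scored independently, will give us real numbers. I would call the cytosolic group inactive only after demonstrating specificity at our dose and duration.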